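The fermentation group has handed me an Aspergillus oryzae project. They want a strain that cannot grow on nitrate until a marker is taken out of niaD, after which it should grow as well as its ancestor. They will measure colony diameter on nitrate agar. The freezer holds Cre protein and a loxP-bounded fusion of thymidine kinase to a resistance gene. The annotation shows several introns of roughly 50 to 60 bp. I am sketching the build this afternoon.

Stopping growth should be the easy half. Getting it all back depends on where I leave the 34 bp loxP and its adjoining cloning bases. Those introns tempt me, but they are hardly bigger than the scar. Keeping their donor, branch point and acceptor would not ensure normal expression, and I might end up with a correctly excised strain that grows poorly. Hairpin interference with splicing would make sense, though it is only a hypothesis. Immediately upstream of the coding region, the cassette can still turn the gene off and the scar can be almost innocuous. That is my site.

First, I will verify the start codon and have the homology arms abut about 7 bp before it, so no native DNA is lost.

Second, I will set the loxP sites in the same direction and spell out the post-excision allele. Surplus cloning bases must go, and the scar must not supply an earlier start codon.

Third, I will purify a properly targeted transformant on a permissive nitrogen source and check that it fails on nitrate.

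Fourth, I will expose its protoplasts to Cre and select with fluorodeoxyuridine, still on permissive nitrogen, alongside an untreated sample. I will try about 60 µg/L final, adjusting as needed because that dose comes from a different species.

Fifth, I will genotype with two outside primers and one within the marker, giving a distinct band for each allele. True excisants will run at native length plus the scar. A native band would expose surviving wild-type nuclei, and a marker band accompanying the excised one would suggest mixed nuclei.

Finally, I will put equal inocula of several excisants, the disrupted parent and the ancestor on nitrate. The lag and extent of growth will set the measurement day and pass mark. The basis for my site choice is small and other labs' findings are inconsistent, so these plates must show whether niaD tolerates it.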